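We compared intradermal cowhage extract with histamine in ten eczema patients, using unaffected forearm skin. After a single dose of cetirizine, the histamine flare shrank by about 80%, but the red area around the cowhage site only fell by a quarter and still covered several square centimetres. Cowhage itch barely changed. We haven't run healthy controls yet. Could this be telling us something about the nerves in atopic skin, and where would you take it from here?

Possibly, but my first bet is the injected extract. Cowhage is nearly flare-free only on spicules. Injected, it can produce a wide axon reflex flare in healthy skin too, probably because it reaches deeper mechano-insensitive C-fibres that spicules miss. Cetirizine-resistant cowhage itch is also expected in healthy people. The quarter of the redness you blocked may reflect some mast cell histamine release, while the rest could be the extract exciting those fibres directly.

I would next run matched healthy controls with the same batch, comparing extract, vehicle, spicules and histamine, with cetirizine and placebo on separate days. Use two or three extract doses and image perfusion for 15 minutes, recording intensity as well as area. Similar redness in controls would point to the preparation or route, while a response at lower doses in patients would suggest that atopic skin is more sensitive.

To find out whether nerves are responsible, repeat the challenge in skin numbed with lidocaine without adrenaline, beside a saline-treated site. Check that the block abolishes the histamine flare. If the cowhage redness collapses too, you have an axon reflex, and if it persists, a direct vascular action of the protease or other plant constituents is likelier. Heat-inactivated extract will then help show whether the protease is needed.

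A response that survives cetirizine and disappears with lidocaine could be entirely normal. If it is also larger in patients than in controls, that would be good evidence of altered neurogenic signalling, and well worth pursuing.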